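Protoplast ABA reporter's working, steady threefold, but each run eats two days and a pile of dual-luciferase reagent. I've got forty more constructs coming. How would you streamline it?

I'd move to 96-well transfections and read firefly in live cells with plain D-luciferin, which removes both the lysis and most of the reagent cost.

1. Prepare all the DNA beforehand by one transfection-grade method, adjust it to 1 µg/µl and array it with the reporter premixed.
2. Scale down to about 10,000 to 20,000 cells in 30 µl, 3 µl DNA and 33 µl PEG solution. Use round-bottom deep-well plates, a multichannel with wide-bore tips and 100 g spins for washes.
3. Split each transfection between mock and ABA wells in a white plate. Both share one transfection efficiency, so fold induction needs no Renilla.
4. Add 0.5 mM luciferin, wait 30 minutes, take a baseline and add ABA. Read hourly on the first run. If the response is clear by four to six hours, you may have a one-day assay.
5. Run twenty constructs per batch in triplicate, with empty vector and a known regulator on each plate, then repeat with fresh protoplasts.

Compare old and new formats on your current construct first, since threefold leaves little room for extra noise. If you now rest the cells overnight, include a rest of about six hours, which saves a day and may lower background by giving luciferase less time to accumulate.

Keep dual-luciferase for confirming hits and for constructs that shift the baseline, because a constitutive activator can look like a poor responder. If you need Renilla throughout, lyse in 20 µl and try 20 to 25 µl of each reagent.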